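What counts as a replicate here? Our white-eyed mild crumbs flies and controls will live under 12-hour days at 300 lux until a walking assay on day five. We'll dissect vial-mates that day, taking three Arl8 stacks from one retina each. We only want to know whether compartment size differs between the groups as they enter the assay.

Best answer: Low stimulation can conceal a defect that emerges under load. The crumbs Arl8 change needs light, probably to drive rhodopsin turnover, so anyone asking whether the allele can alter lysosomes should use 12-hour days at 2,100–2,500 lux with dark nights. Dim housing would risk a false negative for them.

You, however, are describing the flies that enter your assay. If 300 lux leaves their compartments looking normal, that is the correct answer, and brighter housing would describe different animals.

Keep your lighting, and count each fly as one replicate. Dissect both genotypes in parallel at the hour of the walking test, drawing from several vials. Average spot size per stack, divide by that experiment's control mean, and merge each retina's three values. Report the difference with its confidence interval and the housing conditions.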